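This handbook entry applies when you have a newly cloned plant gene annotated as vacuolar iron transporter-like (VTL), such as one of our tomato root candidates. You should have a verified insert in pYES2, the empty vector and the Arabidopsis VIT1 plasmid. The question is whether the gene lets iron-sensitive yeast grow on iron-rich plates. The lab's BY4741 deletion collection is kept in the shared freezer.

1. Obtain DY150 Δccc1 and its parent, a W303 derivative. VTLs that rescue this mutant can appear inactive in our collection's Δccc1.
2. Spot fivefold dilutions on uracil-free galactose plates with and without 5 mM FeSO4. Keep wild-type, VIT1 and empty-vector controls in DY150 so that they are comparable.
3. Judge growth against the empty-vector mutant, because rescue may be partial.
4. Repeat any BY4741 negative in DY150 before interpreting it, since extra colonies share the same background. Support for this rule is limited, but running both strains checks it for your gene.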